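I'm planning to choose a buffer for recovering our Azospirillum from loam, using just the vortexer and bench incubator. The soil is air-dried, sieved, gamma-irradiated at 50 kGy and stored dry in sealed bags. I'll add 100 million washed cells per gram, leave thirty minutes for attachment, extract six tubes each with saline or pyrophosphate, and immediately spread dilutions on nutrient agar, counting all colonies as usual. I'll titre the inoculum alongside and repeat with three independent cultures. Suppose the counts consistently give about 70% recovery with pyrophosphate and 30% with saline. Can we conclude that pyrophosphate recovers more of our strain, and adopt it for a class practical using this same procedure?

I am counting every colony on a nonselective medium, so my first concern is that pyrophosphate, which disperses soil aggregates, might release native organisms that saline leaves behind. The gap between 70% and 30% is forty million colony-forming units per gram, however. A dose of 50 kGy should leave few or no survivors, and dry, sealed storage gives them no opportunity to regrow. Even thousands per gram would vanish at the dilutions needed here, so background cannot plausibly explain the gap.

Could the strain multiply more in one treatment? Irradiation releases nutrients from soil, and pyrophosphate may extract more of them. But the thirty-minute attachment period precedes the buffer, and plating follows extraction immediately. A 2.3-fold difference needs more than one extra doubling, which Azospirillum cannot manage in those few minutes. Buffer carried onto the agar is also diluted thousands of times, making an effect on colony growth unlikely.

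Azospirillum can clump, so pyrophosphate might separate cells from one another as well as from soil. Saline might also leave more cells on settling particles, or preserve their viability less well. Those possibilities would matter if I were claiming a particular detachment mechanism or an exact fraction of individual cells. Here I want the buffer that yields more countable units of the strain, and better dispersal or survival is a legitimate part of that. Any error in the inoculum titre shifts both percentages together without changing their ratio.

Six tubes per buffer and agreement across three independent cultures make plating noise or one unusual culture a poor explanation for so large a difference. The ranking could change in another soil or after weeks of colonization, but the class will use this same procedure.

I would conclude that pyrophosphate gives better viable recovery of the strain under these conditions, and adopt it for the practical. The risk of having picked the wrong buffer is too small to justify further controls.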